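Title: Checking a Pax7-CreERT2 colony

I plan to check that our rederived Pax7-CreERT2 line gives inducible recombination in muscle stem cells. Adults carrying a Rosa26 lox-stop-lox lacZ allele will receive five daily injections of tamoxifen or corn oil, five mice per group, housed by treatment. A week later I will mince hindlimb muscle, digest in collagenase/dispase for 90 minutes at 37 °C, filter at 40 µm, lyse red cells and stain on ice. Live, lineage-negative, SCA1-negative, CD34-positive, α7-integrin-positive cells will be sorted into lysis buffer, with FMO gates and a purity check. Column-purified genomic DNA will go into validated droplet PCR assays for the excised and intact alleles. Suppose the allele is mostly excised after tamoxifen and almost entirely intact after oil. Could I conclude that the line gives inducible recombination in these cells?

For this result to fool us, something other than tamoxifen-dependent recombination in stem cells would have to separate the two groups. Let's start with the digest, because ninety minutes at 37 °C activates satellite cells and gives Cre time to work outside the animal. If stress alone let CreERT2 into the nucleus, though, the oil samples would also be excised. Residual tamoxifen might add a little recombination in treated tissue, but that would still be induced recombination, and the digest is brief beside days of exposure in the mouse.

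Next we can ask whether we are reading the right cells. The sort uses surface markers independent of lacZ, so we aren't selecting cells for having recombined. Dispase can trim surface antigens, but it should do so regardless of the state of Rosa26. Stray fibroblasts or endothelial cells would contribute intact alleles and lower the apparent efficiency. Recombined myonuclei could push it upward, but free nuclei should fail the viability and surface marker gates.

Then we come to the DNA. The excised stop cassette leaves as a circle, which could linger in quiescent cells and register as intact if that assay sits inside the cassette. Again, we would underestimate recombination. Preferential amplification of the shorter product could mislead us in ordinary PCR, but validated droplet assays count molecules at endpoint and largely avoid that bias. Tamoxifen transfer between animals is limited by the separate housing, and the nearly intact oil samples argue against both transfer and substantial leakiness.

None of these routes plausibly creates a large false difference, and we are measuring the rearrangement itself, without relying on reporter expression. I would go ahead as planned and, given that result, conclude with high confidence that the line gives inducible recombination at this reporter in the sorted muscle stem cells. Other floxed loci may recombine with different efficiency, but the risk that this particular conclusion is wrong looks low.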